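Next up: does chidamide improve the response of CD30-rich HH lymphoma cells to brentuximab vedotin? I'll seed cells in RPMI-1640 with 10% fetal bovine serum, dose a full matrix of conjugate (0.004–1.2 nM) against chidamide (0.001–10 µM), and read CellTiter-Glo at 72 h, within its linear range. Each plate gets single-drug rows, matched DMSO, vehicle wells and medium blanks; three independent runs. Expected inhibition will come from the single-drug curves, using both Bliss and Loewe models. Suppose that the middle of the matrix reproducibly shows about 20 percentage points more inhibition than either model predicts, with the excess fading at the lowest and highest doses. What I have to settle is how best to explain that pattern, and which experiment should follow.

The conjugate must bind CD30, enter lysosomes and release MMAE, which disrupts microtubules and kills dividing cells. Some MMAE escapes into the medium and reaches neighbours, but that also happens in the single-drug wells. Chidamide could change uptake, payload retention or the readiness to undergo apoptosis, and any of these would be a real interaction.

The final signal is ATP, so chidamide might lower ATP per cell without killing. Its single-drug curve already includes that effect, and a constant proportional reduction is absorbed by Bliss. An artefact would require a large additional fall specific to the combination: for example, moving from 50% to 70% inhibition would need 40% less ATP per cell. Fewer viable cells is the likelier explanation, although ATP cannot separate death from arrest.

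The fading at the edges raises no real concern. At low doses there is little activity to enhance, and at high doses predicted inhibition approaches its ceiling. Steep dose curves can create an apparent excess over Bliss, but exceeding Loewe as well argues against simple dose addition.

The best reading is genuine synergy in HH cells at intermediate doses, with the mechanism still open. The next experiment should repeat the central matrix with free MMAE at equally effective doses alongside the conjugate, measuring absolute viable counts, annexin V staining and surface CD30 over 24–72 h. Similar synergy with free MMAE would indicate sensitisation to the payload, the likelier outcome in cells already rich in CD30. Synergy confined to the conjugate would point to binding, internalisation or processing.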